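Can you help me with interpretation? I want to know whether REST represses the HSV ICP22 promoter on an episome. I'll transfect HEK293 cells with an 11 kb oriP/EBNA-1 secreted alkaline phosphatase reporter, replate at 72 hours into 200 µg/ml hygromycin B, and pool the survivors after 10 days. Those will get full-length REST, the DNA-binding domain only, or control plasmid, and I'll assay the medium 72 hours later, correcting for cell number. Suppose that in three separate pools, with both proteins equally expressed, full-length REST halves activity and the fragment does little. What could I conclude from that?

I first wonder whether the reporter will still be episomal. EBNA-1 maintains oriP plasmids in HEK293 cells, typically at roughly tens of copies, and losses of a few percent per division are countered by selection. Ten days at 200 µg/ml should remove most untransfected cells, while thirteen days overall allows replication and chromatin assembly. Integration is much rarer than episomal retention, so it is unlikely to dominate a pool.

Next I ask whether repression could be hidden. Transfected REST should reach many thousands of molecules per cell against tens of promoters, so it won't run out. However, the phosphatase is stable, REST takes roughly 12 to 24 of the 72 hours to accumulate, and perhaps a fifth to a third of cells will escape transfection. Even complete silencing could therefore leave roughly a third to a half of the signal. These effects shrink the apparent repression and cannot create it.

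Could the drop just reflect the burden of expressing a protein? It would have to halve output per cell, and the cell number correction and nearly inactive, equally expressed fragment both argue against that.

I would conclude that REST represses the episomal ICP22 promoter reporter, about twofold overall and probably more in transfected cells, and that its DNA-binding domain alone is insufficient. That fits recruitment of corepressors by REST's terminal domains. Claiming direct action at a particular site would take a binding-site mutant or chromatin immunoprecipitation, and the result does not yet extend to the viral genome during infection.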